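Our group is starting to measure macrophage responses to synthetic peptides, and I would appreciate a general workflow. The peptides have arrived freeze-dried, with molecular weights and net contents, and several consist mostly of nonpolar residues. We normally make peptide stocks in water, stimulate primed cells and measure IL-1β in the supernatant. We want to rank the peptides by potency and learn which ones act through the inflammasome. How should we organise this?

Choose the solvent before you wet any powder. A hydrophobic peptide may form a suspension in water, so your ranking could reflect solubility more than potency. Macrophages that ingest the particles may also activate NLRP3, suggesting a mechanism that the dissolved peptide lacks.

1. Calculate each peptide's mean hydropathy (GRAVY) and flag strongly positive values. Keep water for those that demonstrably dissolve in it.
2. Put flagged peptides straight into 100% DMSO at 1 mM. The microlitres required equal 1,000,000 × net milligrams ÷ molecular weight. Order matters, because particles formed in water can survive mixing, heat, dilution and later addition of 10% DMSO.
3. Dilute in DMSO to 100× each test concentration, then 1:50 in serum-free medium. Combine 50 µL with 50 µL already on the cells. Use the resulting 1% DMSO in every condition, after confirming that it is harmless to your cells.
4. Begin with 0.1–10 µM for three hours, sampling well at 1 µM and below. Read LDH alongside IL-1β, because toxic doses may lower cytokine output. Do mechanistic work below the peak.
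5. Screen the dilutions for microparticles at 200×, against solvent and a soluble peptide. A clear field does not exclude nanoparticles.
6. Centrifuge 100 µL of stock for five minutes at 100 × g. Collect the upper 80 µL and make the residue up to 100 µL in its original solvent. Test equal volumes against uncentrifuged stock. Loss from the upper fraction with enrichment below ties the activity to insoluble material.
7. Test NLRP3 with a one-hour pretreatment of 2 µM MCC950, including a nigericin control. Distrust dependence seen only when particles are present. Cathepsin B and phagocytosis inhibitors cannot make this distinction.
8. Verify processing to 17-kDa IL-1β on a blot.

The supporting evidence covers only candidalysin in one cell line and is not consistent across laboratories. Compare water and DMSO stocks yourself, and establish doses separately for each peptide.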